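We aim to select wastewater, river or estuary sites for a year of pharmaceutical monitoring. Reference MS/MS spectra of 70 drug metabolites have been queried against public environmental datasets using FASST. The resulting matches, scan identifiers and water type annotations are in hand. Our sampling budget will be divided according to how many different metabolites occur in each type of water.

Allocation will rest on rescored matches. Indexed searching simplifies spectra and can greatly inflate detections, unevenly enough to misdirect the budget despite spot checks. We will therefore recover every candidate's raw spectrum, setting aside any that are unobtainable. After pairing peaks one-to-one within 0.02 Da, we will compute cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²) from identically scaled intensities, including unpaired peaks in the denominator. Matches must exceed 0.7 and share at least three ions. Only then will we count metabolites by water type and assign funds.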